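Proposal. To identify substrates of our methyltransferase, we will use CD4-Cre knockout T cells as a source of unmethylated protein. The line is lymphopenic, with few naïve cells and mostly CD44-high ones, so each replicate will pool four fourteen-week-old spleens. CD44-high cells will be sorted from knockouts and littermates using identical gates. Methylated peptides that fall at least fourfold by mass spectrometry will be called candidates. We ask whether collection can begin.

Review. Comparing unlike mixtures of naïve and memory-phenotype cells would be the standard objection, and sorting both groups on CD44 largely answers it. My concern is that the material comes from the one compartment that withstands an otherwise costly deletion. Apparent tolerance of that kind can arise because the affected cells have gone, and a few that were never affected have multiplied in their place.

With CD4-Cre, those few are under 1% of thymocytes, but lymphopenia can expand them into most of a CD44-high subset by this age. Their proteins would still be methylated. If they supplied even half the sample, a wholly enzyme-dependent site would fall only about twofold and miss the cutoff. The authors might then infer that another enzyme compensates.

Collection should await a genotyping pilot at fourteen weeks. Separate CD4 and CD8 cells into naïve, CD62L−CD44+ and CD62L+CD44+ fractions, and amplify the floxed and deleted alleles from each. If both are present, calculate the retained allele fraction by qPCR as r = 2^(−ΔΔCt), normalising the floxed exon to an unaffected locus and to Cre-negative floxed cells. With two floxed alleles, the share of cells keeping an intact copy lies between r and 2r, capped at one. Pool only subsets with confirmed deletion. Should the CD44-high cells retain the gene, they show that mutants cannot hold that compartment, and the authors will need another source, such as verified naïve cells from younger mice.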